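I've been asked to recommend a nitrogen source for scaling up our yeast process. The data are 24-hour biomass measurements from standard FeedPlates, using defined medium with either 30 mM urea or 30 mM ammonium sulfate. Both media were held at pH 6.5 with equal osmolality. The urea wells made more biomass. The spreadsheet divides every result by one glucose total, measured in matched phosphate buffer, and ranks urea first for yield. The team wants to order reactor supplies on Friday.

I can't rank these yields until I trust their denominators. The ammonium medium contains 60 mM ammonium, well past the roughly 20 mM at which this silicone's measurable glucose output settles at half. Urea has no such effect. The urea cultures may simply have been fed twice as much, an advantage that would vanish in a pumped reactor.

First I'll incubate both media without yeast in the same plate type, under the screening conditions. I'll measure glucose in three separate wells per time point, weighing to account for evaporation. Each medium gets its own fit of mass = rate × time + initial burst. After confirming that the cultures left almost no glucose, I'll divide biomass gained by the appropriate 24-hour total.

I expect the ammonium yield to roughly double, which could erase or reverse the ranking. The missing glucose may form products with ammonia, and whether cells can use those is unknown. If the corrected yields are close, I'll recommend checking with equal pumped feeds before we commit.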